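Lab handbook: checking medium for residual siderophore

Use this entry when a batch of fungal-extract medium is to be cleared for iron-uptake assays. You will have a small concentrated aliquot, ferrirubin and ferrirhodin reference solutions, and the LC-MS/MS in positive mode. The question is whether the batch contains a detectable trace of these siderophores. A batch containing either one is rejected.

1. Confirm what the result will decide. Ferrirubin and ferrirhodin are trans and cis isomers whose iron complexes appear to fragment alike. Naming the isomer by MS/MS in a scarce sample would require iron removal and comparison with both iron-free standards. Here, either compound leads to rejection, so ordinary analysis of the complexes is sufficient.

2. Add a small excess of ferric chloride to the aliquot. This converts any free ligand into the form being monitored.

3. Inject both reference solutions. Record their retention times, precursors and main fragments so that the acquisition covers both compounds.

4. Run a solvent blank and then the sample. The blank keeps carryover from condemning a good batch.

5. Run a portion of sample spiked near the detection limit. Medium components can suppress ionization, so a negative counts only if the spike is visible. Clean up and repeat if it is not.

6. Reject the batch if a peak matches either reference in retention time and fragments. If none does and the controls pass, release it.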